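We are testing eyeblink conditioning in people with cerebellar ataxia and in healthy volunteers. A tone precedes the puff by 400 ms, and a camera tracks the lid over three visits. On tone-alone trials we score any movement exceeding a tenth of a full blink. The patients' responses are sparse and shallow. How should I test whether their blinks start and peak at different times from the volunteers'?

The sparse, shallow responses in your patients are what matter here. A cutoff of one tenth lets through incidental lid flickers, which occur at arbitrary times and account for more of the scored trials when conditioning is weak. If their share is f, mean latency moves by f × (flicker mean − true mean). With a quarter of detections being flickers that average 200 ms later than true responses, you would get a spurious 50 ms delay. Both onset and peak are vulnerable.

Draw each group's amplitude-versus-latency scatterplot from tone-alone trials with steady baselines. Check for widely dispersed small movements, and confirm that patients and volunteers share a range of amplitudes. Without that, adjustment cannot be trusted.

Then base your conclusion for each timing measure on:

`latency ~ diagnosis + amplitude + factor(visit) + (1|person) + (1|person:visit)`

Use uncentered, single-trial amplitudes. Present the unadjusted fit alongside, as disease may affect size and timing jointly, and repeat with a stricter cutoff selected blind to diagnosis.

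This approach comes from mouse work, so measure your own false detections by scoring stimulus-free footage.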